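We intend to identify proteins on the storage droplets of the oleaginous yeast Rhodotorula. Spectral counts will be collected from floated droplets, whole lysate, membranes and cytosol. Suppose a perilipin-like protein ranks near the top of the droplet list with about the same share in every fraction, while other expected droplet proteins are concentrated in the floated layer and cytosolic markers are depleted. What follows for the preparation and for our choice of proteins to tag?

Start with what is measured. For a protein with count c and length L, its share of a fraction is s = (c/L)/Σ(c/L). Enrichment is R = s(droplets)/s(control).

Each share depends on everything else in its tube, and division discards magnitude: shares of 10% and 10% give the same R as 0.01% and 0.01%. Thus R near one does not imply that little protein is on droplets. For a coat protein, contaminants might lower the numerator while shed protein or residual droplets raise the denominator.

The major droplet protein of the alga Lobosphaera incisa is indeed abundant and unenriched, yet its fusion targets droplets in tobacco pollen tubes. An enrichment requirement loses it, and could do the same in yeast.

It follows that separation must be judged from other markers, and that high s(droplets), say the top 10%, should independently qualify a protein for testing. Here those markers separate. We keep the preparation, take no threshold from the perilipin-like protein's R, and image its fusion against a neutral lipid stain.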